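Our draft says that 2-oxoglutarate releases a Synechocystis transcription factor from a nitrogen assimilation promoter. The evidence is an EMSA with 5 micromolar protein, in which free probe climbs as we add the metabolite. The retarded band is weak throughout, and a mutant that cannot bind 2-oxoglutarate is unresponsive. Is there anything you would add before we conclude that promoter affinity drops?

Probe absent from the free band can be either in soluble complexes or precipitated. Your metabolite might simply prevent nonspecific precipitation, which would also require binding and so fail with the mutant. Quantify free probe, complex, wells and smear relative to the DNA-only lane's total, and track the unaccounted remainder. Suspect solubilization if the complex persists while well or unaccounted signal shrinks. Then spin out precipitate and measure Kd in solution. Keep "releases" only if saturating metabolite raises Kd clearly beyond both replicate uncertainty and a nonbinding analogue's effect.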